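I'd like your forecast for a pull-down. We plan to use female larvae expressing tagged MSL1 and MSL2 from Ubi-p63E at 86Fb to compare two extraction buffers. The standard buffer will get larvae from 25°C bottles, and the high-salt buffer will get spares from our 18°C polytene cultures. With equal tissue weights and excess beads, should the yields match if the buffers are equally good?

Not necessarily. Each method is getting starting material with a different history. Yield reflects both what was there and the fraction recovered, so a richer source makes its method look better.

I would expect more from the 18°C larvae. People used to GAL4/UAS predict the opposite, but this promoter and site give more MSL1 and MSL2 at 18°C than at 25°C. I can't tell you why, or by how much. You could easily credit the salt with protein that came from the cooler rearing.

Pool larvae from one temperature and divide them between the buffers. Keep a portion for direct lysis in SDS, and blot it as a twofold dilution series beside the eluates, probing for both proteins. Then compare the buffers by the fraction of that common starting amount that each recovers.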